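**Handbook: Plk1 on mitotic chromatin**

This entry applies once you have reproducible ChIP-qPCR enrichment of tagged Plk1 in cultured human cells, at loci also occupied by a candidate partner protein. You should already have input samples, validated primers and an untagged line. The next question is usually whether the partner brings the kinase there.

1. Build a polo-box cleft mutant, including a substitution at Trp414, alongside the usual phosphate-pincer mutant H538A/K540M. This choice matters most. Yeast Cdc5 keeps half or more of its cohesin-site signal without its pincer, yet almost none with a disrupted cleft. The pincer mutation may suffice for your partner, but only comparing both in cells will tell you.
2. Keep wild-type Plk1 available until the experiment, because the mutants may not sustain division. Then deplete it and collect all lines at the same mitotic stage.
3. Blot for equal tagged protein, since hydrophobic substitutions can destabilize the domain.
4. At several loci, convert ChIP/input to (mutant − untagged)/(wild type − untagged), so that background is not counted as retained binding.
5. Mutate the partner's candidate priming serines and threonines to alanine in groups, including non-Cdk sites, and verify that it still binds chromatin. This tests docking with an undamaged kinase.
6. Consider a second recruitment route only where signal survives cleft disruption, because a pincer mutant may still be docking.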